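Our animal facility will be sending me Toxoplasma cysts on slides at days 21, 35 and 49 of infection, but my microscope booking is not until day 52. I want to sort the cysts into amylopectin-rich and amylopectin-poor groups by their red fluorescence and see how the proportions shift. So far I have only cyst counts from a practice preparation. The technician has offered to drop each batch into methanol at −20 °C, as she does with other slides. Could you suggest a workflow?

The red signal arises when periodic acid oxidizes sugars in amylopectin and Schiff reagent binds the resulting aldehydes. Its strength also depends on how the cysts were preserved. Methanol fixation and storage leave them dimmer, for unknown reasons, so you could see the right direction of change while classing rich cysts as poor. The usual argument for alcohol concerns glycogen dissolving away, and it applies poorly to these insoluble granules.

1. Most importantly, ask the technician to use 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes at every harvest.
2. Have her store and deliver the slides in PBS at 4 °C. Avoid a later transfer to methanol, whose effect is untested.
3. Stain and image a few day-21 slides early if you can borrow microscope time. Compare them with their stored partners, because shelf life in buffer has not been established.
4. Stain the main set together, allowing 5 minutes in 0.5% periodic acid and 10 minutes in 1:10 Schiff reagent in darkness, then wash thoroughly.
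5. Classify about 30 random cysts per date using a single nonsaturating exposure and shared thresholds.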